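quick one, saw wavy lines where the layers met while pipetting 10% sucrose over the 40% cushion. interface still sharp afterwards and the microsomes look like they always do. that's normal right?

Yes, that's normal. The wavy lines are schlieren, which appear because 10% and 40% sucrose bend light differently where they mix slightly. A sharp interface afterwards means the layering worked, so carry on as usual.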